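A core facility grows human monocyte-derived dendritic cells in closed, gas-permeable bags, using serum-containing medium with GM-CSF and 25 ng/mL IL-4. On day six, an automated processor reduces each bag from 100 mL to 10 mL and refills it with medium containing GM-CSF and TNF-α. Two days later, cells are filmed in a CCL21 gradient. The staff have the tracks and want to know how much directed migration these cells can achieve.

A track points toward CCL21 because the cell senses it through CCR7. TNF-α induces that receptor, while IL-4 opposes the induction. The tracks therefore depend on how much IL-4 survives the exchange.

If each exchange retains a fraction f of the liquid, then n exchanges leave C = C₀ × fⁿ, assuming good mixing and no consumption.

Here, one exchange leaves 25 × 0.1 = 2.5 ng/mL. Because 1 ng/mL already inhibits, an apparently thorough 90% exchange may understate the cells' ability. No safe threshold is established, so aim far lower. Inserting three wash cycles before the final refill gives 25 × 0.1⁴ = 0.0025 ng/mL.

It follows that the processor should wash three times with cytokine-free RPMI, retaining the floating cells. It should then refill to give RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Film after 48 hours, with a no-gradient control for every preparation.

The biological evidence is narrow, so initially split each donor's cells, restore IL-4 to one bag, and compare CCR7 and tracks.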